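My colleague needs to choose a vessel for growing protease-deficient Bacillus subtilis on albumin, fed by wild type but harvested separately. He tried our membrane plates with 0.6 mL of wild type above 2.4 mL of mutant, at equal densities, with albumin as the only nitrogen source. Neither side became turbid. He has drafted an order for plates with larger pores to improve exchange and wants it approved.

Hold the order. With densities equal, his volumes make the population 2.4 / 3.0 = 80% non-producers. That can halt both strains with a perfectly good membrane, probably because mutants consume the nitrogen producers need to multiply.

He should reverse the placement, giving 20%, and also test wild-type inserts over cell-free medium. Growth in both would argue for keeping the plates. This response is not universal, and mixtures elsewhere can match or beat pure producers. Before buying anything, he should vary inoculum ratio and albumin concentration in one layout and let every culture plateau.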